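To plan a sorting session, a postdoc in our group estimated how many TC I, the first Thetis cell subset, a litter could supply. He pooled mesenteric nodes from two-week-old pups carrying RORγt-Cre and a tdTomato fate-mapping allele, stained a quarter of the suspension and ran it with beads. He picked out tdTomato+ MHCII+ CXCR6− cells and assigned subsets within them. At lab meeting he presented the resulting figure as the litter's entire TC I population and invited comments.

TC I sit at the bottom of the Thetis cell range for RORγt expression. In mesenteric nodes at this age, something approaching half show no signal from a direct reporter, and most of those also escape Cre labelling. His tdTomato requirement therefore understates the supply and would send many real TC I to waste.

The remedy is to let NCAM1 and MHCII define the population. After choosing viable CD45+ singlets and excluding lineage-positive and CXCR6+ events, he should collect all MHCII-high NCAM1+ cells, red or not. A control containing every stain except NCAM1 will locate the cutoff. The litter's total is then the event count multiplied by the ratio of added to acquired beads, divided by 0.25.

He should still record the labelled and unlabelled proportions, although these need not match those of a direct reporter. As support for the gate comes from a narrow setting, sequencing some sorted unlabelled cells would be a sensible identity check in his strain. Older or inflamed animals would require fresh validation.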